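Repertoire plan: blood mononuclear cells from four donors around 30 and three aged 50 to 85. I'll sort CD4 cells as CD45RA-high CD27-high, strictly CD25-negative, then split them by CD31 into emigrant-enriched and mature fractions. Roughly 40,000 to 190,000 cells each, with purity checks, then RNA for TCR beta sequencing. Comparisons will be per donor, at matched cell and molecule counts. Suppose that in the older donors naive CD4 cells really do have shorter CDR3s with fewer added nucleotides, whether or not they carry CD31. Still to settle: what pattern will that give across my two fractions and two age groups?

Expected pattern: both fractions from the older donors should have shorter mean CDR3s and fewer added nucleotides than the corresponding fractions from the young donors. Within each donor, the CD31-positive and CD31-negative fractions should be fairly similar, with any gap between them much the same at both ages if the shift is equal in both.

The junction is fixed during rearrangement in the thymus, and losing CD31 does not alter it. Since the supposed age change applies regardless of CD31, splitting on that marker samples it twice. The CD31-positive share will probably be smaller in older donors, but that affects yield and leaves the comparison within each fraction intact.

Could memory cells in the gate distort this? They would need to contribute a substantial share of the sequences. Among CD4 cells, CD45RA-reexpressing effectors are mostly CD27-negative, stem-cell-like memory cells are a small minority, and the CD25 cut removes most regulatory cells. Counting each clonotype once further limits the influence of an occasional expanded clone.

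Tens of thousands of cells per fraction should supply thousands of independent junctions. With a length spread of roughly two amino acids, that fixes each mean to within a few hundredths of a residue. I'll plot mean length and inferred insertions as paired fractions for each donor, using four versus three donors as the replication. The two fractions should shift downward together with age.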